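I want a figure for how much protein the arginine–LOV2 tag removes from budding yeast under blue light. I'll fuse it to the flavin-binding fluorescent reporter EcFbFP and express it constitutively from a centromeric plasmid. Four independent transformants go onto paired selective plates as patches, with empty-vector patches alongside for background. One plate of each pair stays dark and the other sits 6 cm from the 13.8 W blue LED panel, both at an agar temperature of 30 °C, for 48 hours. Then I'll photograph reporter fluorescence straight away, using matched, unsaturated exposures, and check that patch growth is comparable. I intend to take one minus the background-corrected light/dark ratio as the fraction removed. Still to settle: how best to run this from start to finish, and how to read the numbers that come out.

Our ratio assumes that each reporter molecule is equally bright on both plates, so let's check that. EcFbFP is itself a LOV-derived protein whose flavin absorbs near 450 nm and emits cyan-green. The light that switches our tag therefore also excites our reporter for two days, and can bleach it.

Would that be enough to matter? At a rough 1–10 mW/cm², each exposed flavin is excited about once every one to ten seconds. Even if only one excitation in ten thousand causes bleaching, the timescale is a few hours to about a day. Replacement is slow in a mature patch, so substantial dimming is likely even without degradation. Light also destroys riboflavin in the medium and alters background fluorescence. Empty-vector patches correct that background, but contain no reporter to bleach, and comparable growth tells us nothing about it.

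We could add untagged EcFbFP and divide by its light/dark ratio, but the error would only partly cancel. A short-lived tagged protein has less time to bleach than a stable untagged one, so we could overcorrect.

As planned, then, one minus the ratio measures fluorescence lost and will probably overstate protein removed. We should put an epitope on the C-terminus, leaving the N-terminal arginine intact, and run the four transformants alongside untagged reporter and the fusion in ubr1Δ cells. We keep the paired plates and matched temperatures, measure irradiance, and harvest whole patches straight into denaturing extraction. One minus the light/dark ratio from a linear-range blot, normalised to total protein, gives the reduction in abundance, provided that both controls stay near one. Thin patches or dilute liquid cultures will limit self-shading. If we want photographs as the readout, we should switch to mCherry, which absorbs little blue light, and verify it with the same controls.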